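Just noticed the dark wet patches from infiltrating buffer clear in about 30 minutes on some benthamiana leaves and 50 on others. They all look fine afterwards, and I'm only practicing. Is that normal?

Yes, that's normal. The dark patch is just liquid filling the air spaces, and it clears as the water evaporates or is absorbed. The time varies with leaf age, how open the stomata are, airflow and how much went in, so 30 to 50 minutes is unremarkable.

When you move on to real samples, outline each patch with a soft marker straight away, because it's hard to find the edges once it dries.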